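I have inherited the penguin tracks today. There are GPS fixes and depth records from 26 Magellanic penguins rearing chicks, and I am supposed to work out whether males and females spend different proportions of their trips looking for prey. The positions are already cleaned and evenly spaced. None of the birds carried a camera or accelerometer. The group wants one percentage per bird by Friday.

These tracks come from birds that commute, circle tightly on prey and probably also meander around patches. If my pooled hidden Markov model offers only search and transit, some meandering will become transit. Should females meander more, I could report that they forage less when they merely cover more water doing it. A flat adjustment would not help, since the loss differs by bird.

So I need a second pooled fit containing focused search, broad search and transit. In both fits I will fix non-diving and poorly located intervals as separate known states, use gamma steps and zero-mean wrapped Cauchy angles, and try roughly 25 initialisations.

I expect BIC to like the larger model anyway, so the maps matter more. Do winding stretches leave transit and form a sensible pattern? Do transitions into focused search come through broad search? If the extra state looks incoherent, I will stay with two.

Friday's table needs focused, broad and total search, plus the sex difference under each model. Without feeding records, I can only claim putative foraging.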